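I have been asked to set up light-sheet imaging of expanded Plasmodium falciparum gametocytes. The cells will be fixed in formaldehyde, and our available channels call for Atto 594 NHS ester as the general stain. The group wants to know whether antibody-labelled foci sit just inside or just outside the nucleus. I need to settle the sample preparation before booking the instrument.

I need a visible nuclear rim, since DNA staining need not reach the edge of the nucleus. My habit would be to dilute the ester in PBS, away from competing amines. Yet in asexual schizonts, DyLight 488 NHS ester in PBS highlights dense structures, while in 3% BSA/PBS it outlines nuclear, parasite and red cell membranes. A different microscope will not supply an outline that the stain lacks.

I am changing both stage and dye, though. If the effect comes from an interaction between albumin and that particular fluorophore, Atto 594 could behave quite differently. One gel should tell me which diluent to use.

I will cut two pieces from a single blocked gel and stain each with 10 µg/mL dye for 2.5 hours at room temperature in the dark. One gets PBS, and the other gets 3% BSA in the dye solution itself, as blocking alone gives no such outlines in schizonts. I will image both with identical light-sheet settings. If BSA gives clearer cell and nuclear rims, I will use and record it for every localisation sample.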